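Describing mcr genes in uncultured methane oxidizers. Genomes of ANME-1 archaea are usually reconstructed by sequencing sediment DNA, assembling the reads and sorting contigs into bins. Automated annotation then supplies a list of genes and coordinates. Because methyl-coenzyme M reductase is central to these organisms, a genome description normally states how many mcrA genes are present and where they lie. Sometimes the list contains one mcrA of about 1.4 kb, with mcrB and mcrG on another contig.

It is tempting to infer one gene, either relocated or separated by assembly. Both readings can miss a copy. Certain ANME-1 have a 1.7 kb mcrA in the operon and a shortened duplicate elsewhere. Their similarity may break the assembly, reducing the operon copy to a scrap that annotation overlooks.

Two observations matter most. The first comes from a six-frame search of the raw sequence beyond mcrG against complete ANME-1 McrA, supplemented by nucleotide alignment for very small scraps. The second is the short gene's setting: an internal position between XerC/XerD-type integrases is characteristic of the duplicate. Phylogeny is a poor substitute, because duplicates can group with their full-length partners.

On a reference alignment, pieces of one gene are complementary apart from assembler overlap. Matching positions with different flanks imply two loci. Junction reads, the assembly graph, coverage and taxonomy help exclude artifacts.

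Together, a terminal fragment and an integrase-flanked gene support a probable assembly-interrupted operon plus a truncated copy. Insufficient sequence leaves the count unknown, however complete the bin. The evidence comes from few genomes, all metagenomic, so long-read or PCR confirmation is advisable.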